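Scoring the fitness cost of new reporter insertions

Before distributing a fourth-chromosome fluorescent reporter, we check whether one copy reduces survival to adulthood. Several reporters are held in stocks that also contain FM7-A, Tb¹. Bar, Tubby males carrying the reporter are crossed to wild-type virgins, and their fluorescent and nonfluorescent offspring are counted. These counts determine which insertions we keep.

The usual analysis blames any shortfall from one half on the insertion, but with these fathers a harmless reporter can look harmful. FM7-A is a translocation. Its large piece, Ts(1), has Bar and Tubby, while an unmarked fourth, Ts(4), holds the rDNA and essential X-tip genes.

1. Record the father as Ts(1)/Y; Ts(4)/reporter. He needs Ts(4) to survive, so the absence of homozygous reporter males with this balancer is no evidence that the insertion is lethal.

2. Tally sons and daughters separately. Fluorescent daughters normally lack Ts(4) and have a single X tip, which can reduce survival. Sons have a complete maternal X and live with or without Ts(4).

3. Work out what a harmless reporter could give. Its frequency among daughters is p = tv/(tv + 1 − t), where t is its share of Ts(1)-bearing sperm and v is the relative survival of daughters lacking Ts(4). Setting both to 0.5 gives one third. Do not use this as a correction factor, because v is poorly known and t is unmeasured. The rDNA on Ts(4) might direct it away from the Y, distorting the counts in both sexes.

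4. Make the real measurement without the translocation. Take fluorescent sons, which normally received the reporter in place of Ts(4), and mate them to wild-type virgins that have no FM7-A ancestry. Compare their offspring with the ordinary 1:1 expectation.

5. If the line needs an X balancer, substitute FM7c and then make the reporter homozygous, provided it is viable. Homozygosity removes Ts(4), which can otherwise linger unseen.

6. Test the new balancer stock before shipping. Cross its females to males homozygous for a recessive fourth-chromosome marker, and backcross the balancer daughters. An intact balancer gives the marker phenotype in about half of balancer sons. The translocation gives it in essentially none, though it appears in balancer daughters.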